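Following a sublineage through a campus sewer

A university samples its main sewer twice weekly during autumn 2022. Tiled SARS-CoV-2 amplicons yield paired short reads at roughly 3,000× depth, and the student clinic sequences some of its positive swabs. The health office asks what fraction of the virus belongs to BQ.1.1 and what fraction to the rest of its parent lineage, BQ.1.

Sewage reads are fragments of many different genomes, shed by many people. Most of those genomes have acquired mutations since their lineage began, occasionally ones that also mark a relative. A model allowing one barcode per lineage absorbs the mismatch by shifting abundance, and may lose a parent entirely or invent minor lineages. Additional reads cannot repair this, and bootstrap intervals do not show it.

The remedy is to estimate individual genomes, called haplotypes, before totaling lineages. WEPP automates the procedure from reads, primer locations, a reference and a tree.

1. Obtain the full lineage-labeled, mutation-annotated tree for the period, retaining inferred ancestors.
2. Mask base calls below Phred 20 and Illumina alleles below 0.5%. Treat haplotypes separated only by unsequenced sites as one.
3. Find each read's most parsimonious positions. Its weight is 1/[(1 + m) × p], for m mismatches and p equally good positions.
4. Rank nodes by W × √f, where W is summed read weight and f is the genome fraction those reads cover. Pick up to 300 successively, deducting each pick's reads from the others.
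5. Enlarge the set with neighbors to about 5,000. Choose proportions minimizing Σ depth × |observed − predicted allele frequency|.
6. Merge haplotypes below 0.5% into the nearest candidate, smallest first, and refit. Deleting them all together could erase a real cluster.
7. Admit neighbors within two mutations of survivors, then fit and prune again, stopping at stability or ten rounds.
8. Add up mutually exclusive lineage groups, including aliased descendants. Combine groups whose haplotypes cannot be distinguished.

Investigate any allele with a weighted residual more than two standard deviations from the mean, depth over 60% of average, and error over half its observed frequency. Aim for median Phred scores of at least 38 and over 25× per haplotype, or roughly 2,500× overall for a 1% component.

Evidence remains limited, particularly for real nanopore samples, and an unrepresentative tree may reduce the benefit. Verify the split with simulated blends of real genomes, and against clinic results with about a week's lag.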